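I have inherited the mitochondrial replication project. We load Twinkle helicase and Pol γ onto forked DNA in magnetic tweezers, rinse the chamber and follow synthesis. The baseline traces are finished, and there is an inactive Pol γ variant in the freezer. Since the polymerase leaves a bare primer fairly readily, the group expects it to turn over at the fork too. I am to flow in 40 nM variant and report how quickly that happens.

I can't carry the bare-primer lifetime over to a fork, where a helicase might hold the polymerase much longer. Nor can I assume the variant only competes. If it steadies Twinkle, runs might grow, or that gain might hide some displacement. I don't know whether Twinkle behaves this way, so I need to test it.

My priority is a 40 nM active Pol γ condition beside the variant and the rinsed baseline. I'll confirm that the variant also lacks exonuclease activity, then measure pause-free stretches, calling a pause at least three seconds below a tenth of mean speed. If both proteins extend those stretches equally, I'll favor stabilization. If the variant gives shorter ones than active enzyme, I'll favor exchange, but I'll only claim eviction if they also fall below baseline. Taking an empty seat can't cut a run short.

Restarts with only variant in solution would tell me the original enzyme stayed. I'll also try variant on Twinkle alone, and verify in bulk that it competes at saturation. No shortening at 40 nM would leave higher concentrations open.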